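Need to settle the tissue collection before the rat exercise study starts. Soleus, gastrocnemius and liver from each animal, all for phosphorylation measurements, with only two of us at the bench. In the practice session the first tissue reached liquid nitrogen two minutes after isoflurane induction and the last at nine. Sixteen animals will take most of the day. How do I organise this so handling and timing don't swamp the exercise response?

Collect in a fixed order, at fixed times, under maintained anaesthesia with the circulation intact. Ischaemia alters phosphorylation within seconds to minutes, so the delay from losing blood supply to freezing matters most, followed by a consistent interval since exercise.

I would take soleus, then gastrocnemius from the same leg, then liver, since cutting the liver causes major bleeding. Expose both muscles before cutting either, and always sample the same gastrocnemius region and liver lobe. One person dissects while the other freeze-clamps each piece within about ten seconds, using tongs cooled in liquid nitrogen, and records the times. Skip weighing and trimming. Rehearse until all three are frozen within about five minutes of induction. If liver is your main endpoint, expose the muscles, clamp a lobe first and take the muscles immediately afterwards.

Stagger the exercise so animals finish 20 to 25 minutes apart, each with the same delay to induction. I'd run eight on each of two mornings, in randomised exercise and control pairs, to limit circadian drift. Stagger food removal too, because liver signalling is very sensitive to feeding.

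Isoflurane itself affects signalling, so standardise the dose and duration and keep the animals warm. Habituate all rats beforehand, give controls equal time on a stationary treadmill, and keep waiting animals outside the dissection room. Prelabel and prechill all tubes, and store at −80 °C.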